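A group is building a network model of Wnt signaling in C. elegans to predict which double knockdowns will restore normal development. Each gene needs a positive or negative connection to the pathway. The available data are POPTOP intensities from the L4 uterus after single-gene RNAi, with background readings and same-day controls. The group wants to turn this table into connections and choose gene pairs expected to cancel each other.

One wrong sign can reverse a predicted rescue, so begin with how the light arises.

Let P be nuclear POP-1 and S be nuclear SYS-1. Endogenous targets turn on as P/S falls, partly because LIT-1 drives POP-1 export. POPTOP needs both proteins, but its output can rise with P. One untested explanation is that its many binding sites need unusually abundant POP-1. The link is correlative, and increased SYS-1 has not been excluded.

Two opposite events can therefore add light. Stronger signaling can do it, and so can failed export, which raises P/S and weakens signaling. Loss of the activator LIT-1 indeed gives two to three times the normal brightness. Because intensity cannot separate these causes, each sign requires a measurement of P and an independent output.

1. Compute R = (knockdown intensity − background)/(control intensity − background). Set cutoffs from control variation, and label hits only as up or down.
2. Confirm the response locally, because laboratories disagree. Expect R near 0.1 for sys-1 RNAi and 2 to 3 for temperature-sensitive lit-1 shifted for the last day. Recalibrate for any other tissue, stage or timing.
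3. Combine each bright hit with a pop-1 or sys-1 fragment in one RNAi vector. The rise should vanish, which establishes dependence but supplies no sign.
4. Image uterine GFP::POP-1 and LIT-1::GFP. Higher P with lower LIT-1 suggests defective export.
5. Treat mothers, using milder RNAi for essential genes, and count offspring seam cells. Sixteen per side is normal, fewer suggests the unsignaled fate, and about 35–45 suggests lost POP-1 repression.
6. Calculate posterior P divided by anterior P in seam sisters. Movement from about 0.75 toward 1 shows lost asymmetry.
7. Give a provisional positive connection to genes whose knockdown raises P and lowers seam number, however bright the uterus. Leave uncorroborated genes unsigned.

Choose pairs only among signed genes, and treat gonadal predictions as tentative because the fate evidence comes from another tissue.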